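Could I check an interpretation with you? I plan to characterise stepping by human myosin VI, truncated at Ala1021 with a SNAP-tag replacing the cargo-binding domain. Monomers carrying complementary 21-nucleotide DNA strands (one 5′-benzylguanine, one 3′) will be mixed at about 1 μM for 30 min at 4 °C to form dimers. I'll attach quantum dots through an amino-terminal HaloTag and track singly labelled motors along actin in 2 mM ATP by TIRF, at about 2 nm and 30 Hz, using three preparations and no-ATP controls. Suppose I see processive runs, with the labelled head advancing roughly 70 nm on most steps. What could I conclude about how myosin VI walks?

A head that advances about 70 nm has moved roughly two actin half-repeats. That is what you expect if it starts 35 nm behind its bound partner and lands 35 nm ahead, whereas a strict inchworm would move each head only about 35 nm. At a few steps per second per head, most dwells will span several frames, so merged steps couldn't account for the main peak.

Could the DNA junction be creating that stride? The duplex is only about 7 nm long, and because the strands are antiparallel, the 5′ and 3′ benzylguanines sit at the same end, holding the tails close together. The joint also lies beyond the lever arms, while actin sets the available landing sites. It might modestly affect timing, but it couldn't plausibly turn a 35 nm movement into 70 nm.

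You could conclude that your myosin VI dimers walk processively and mainly hand over hand, with the heads alternately passing each other and the molecule advancing about 35 nm per step.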